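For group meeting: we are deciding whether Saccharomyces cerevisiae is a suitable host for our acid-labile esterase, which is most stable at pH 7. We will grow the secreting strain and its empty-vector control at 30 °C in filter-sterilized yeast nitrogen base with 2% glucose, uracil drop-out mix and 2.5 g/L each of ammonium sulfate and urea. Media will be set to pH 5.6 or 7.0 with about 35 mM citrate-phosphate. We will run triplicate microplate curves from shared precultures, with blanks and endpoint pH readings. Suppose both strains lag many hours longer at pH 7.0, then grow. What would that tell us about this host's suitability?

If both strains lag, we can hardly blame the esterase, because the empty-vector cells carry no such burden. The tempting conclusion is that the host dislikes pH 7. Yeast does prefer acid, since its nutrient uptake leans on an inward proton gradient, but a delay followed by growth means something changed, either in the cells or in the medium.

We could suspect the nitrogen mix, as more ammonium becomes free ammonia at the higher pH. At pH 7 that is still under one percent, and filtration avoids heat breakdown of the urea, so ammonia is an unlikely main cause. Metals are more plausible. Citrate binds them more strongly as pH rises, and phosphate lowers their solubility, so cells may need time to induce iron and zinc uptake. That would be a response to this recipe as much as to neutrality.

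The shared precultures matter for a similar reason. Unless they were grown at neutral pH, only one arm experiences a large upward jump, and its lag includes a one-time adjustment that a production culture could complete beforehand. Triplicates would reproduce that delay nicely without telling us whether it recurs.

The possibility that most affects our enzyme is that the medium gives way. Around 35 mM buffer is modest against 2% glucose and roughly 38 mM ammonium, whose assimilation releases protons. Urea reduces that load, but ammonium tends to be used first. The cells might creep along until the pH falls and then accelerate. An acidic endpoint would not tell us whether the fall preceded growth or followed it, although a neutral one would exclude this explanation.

Before judging the host, though, we should ask whether any well separates pH 7 from the buffer used to hold it. None does. Equal concentration is no guarantee of equal effect, because citrate and phosphate change form with pH, so a buffer tolerated at 5.6 could be inhibitory at 7.0.

Whether this amount actually inhibits is beyond deduction, and is known only from experiments on very few strains. At pH 7, about 35 mM citrate-phosphate tends to cause a long lag, whereas roughly half that permits normal growth. The cause is not established. With our ammonium and urea mixture offsetting much of the drift, the weaker buffer typically lets pH fall by only about half a unit over two days.

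We would therefore read the lag as a likely buffer effect that says little about the host's suitability. We will add pH 7.0 wells of both strains with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, measuring pH midway and at harvest. If the lag disappears while the medium stays near neutral, the buffer was responsible and yeast remains our candidate.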